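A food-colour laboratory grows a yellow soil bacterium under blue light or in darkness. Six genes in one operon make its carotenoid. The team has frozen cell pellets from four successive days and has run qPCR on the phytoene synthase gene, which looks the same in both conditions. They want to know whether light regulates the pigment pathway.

A transcript segment made at rate s and decaying with rate constant k settles at s/k. Its fold change is therefore the fold change in s divided by that in k. Internal promoters and early termination can alter s locally, while k can vary between segments. Neighbours can thus rise, fall or stay level, and this null describes phytoene synthase alone.

Assay all six genes on each day. Calculate ΔCq as target minus mean reference Cq, then log2 fold change as dark minus illuminated ΔCq. Plot each with confidence intervals beside pigment per cell, and generalize only if they agree.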